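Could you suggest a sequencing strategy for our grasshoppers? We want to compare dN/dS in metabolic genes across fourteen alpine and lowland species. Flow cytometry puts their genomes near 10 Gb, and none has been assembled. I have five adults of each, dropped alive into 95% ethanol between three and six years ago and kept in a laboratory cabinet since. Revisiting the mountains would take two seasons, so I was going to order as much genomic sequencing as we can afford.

Try sequencing RNA from the animals you have. At 10 Gb, nearly all genomic reads will miss coding regions, and the genes you find will be split across contigs. Years in strong ethanol need not ruin RNA, probably because drying slows breakdown, and overlapping fragments are enough for assembly. Spiders kept like this can deliver about 90% BUSCO recovery and several thousand shared single-copy genes. That is plausible but unproven for grasshoppers, so take a few through this plan first, including your oldest.

1. Retain a voucher for each species, because extraction consumes the animal.
2. Dry another individual on filter paper and grind all of it to powder over liquid nitrogen.
3. Extract total RNA. The base recipe is 900 µl of TRIzol with 8 µl of glycogen, which you should scale up for adult grasshoppers.
4. Run a Bioanalyzer Pico chip and pick the best size distributions. Many insects naturally cleave their 28S rRNA, so don't reject an extract on its integrity score.
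5. Make and amplify cDNA by a low-input protocol, then build Nextera XT libraries.
6. Use a two-sided bead cleanup to retain 500–700 bp fragments, and sequence 250 bp paired ends.
7. Assemble with Trinity or rnaSPAdes, run CD-HIT at 90% identity, and predict coding regions from the longest transcripts. Discard food plant and microbial sequences.
8. Search curated insect OrthoDB groups with HaMStR at an E-value below 1e-20, and cross-check against de novo OMA groups.
9. For the species tree, keep alignments of at least 200 amino acids with no more than 50% missing data. Use codon alignments for dN/dS.

Judge the pilot by counting complete and fragmented BUSCOs separately, inspecting coverage for 3′ bias, and subsampling reads to see whether extra depth would pay. If it looks good, process the rest. Save DNA sequencing or another climb for species whose spares also fail.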